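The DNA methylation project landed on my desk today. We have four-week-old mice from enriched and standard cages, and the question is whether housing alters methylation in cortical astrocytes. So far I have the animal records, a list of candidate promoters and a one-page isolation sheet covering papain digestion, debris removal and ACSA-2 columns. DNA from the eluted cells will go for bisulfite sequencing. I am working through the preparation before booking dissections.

Each methylation value will be an average over whatever cells I collect, so a shift in the mixture could look like a housing effect. With this sheet, perhaps only six cells in ten would be astrocytes, and one in three could be O4-positive oligodendroglia. Clearing debris leaves those cells intact, and some probably share the antigen that ACSA-2 recognizes.

I therefore have to pull them out first. Once the suspension is cleaned and Fc-blocked, I will give it 15 cold minutes with anti-O4 beads, wash it and put it through an MS column on the magnet. What drips through, including the rinses, is my sample. The ACSA-2 beads must wait until that is finished, because the magnet cannot tell the two kinds of bead apart.

I can plan on purity in the mid-eighties and about 6% O4-positive cells, although neither number is well established. I will divide a spare suspension, deplete one half, and compare yield, viability and both surface markers after selection. Later I will save staining aliquots from both housing groups.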